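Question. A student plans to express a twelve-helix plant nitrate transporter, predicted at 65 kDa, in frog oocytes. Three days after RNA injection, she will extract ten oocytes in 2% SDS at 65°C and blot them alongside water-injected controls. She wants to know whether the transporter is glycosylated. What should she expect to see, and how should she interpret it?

Model answer. She will infer a molecule's original state after exposing it to severe conditions. Such conditions can do more than intended, depleting the starting form and adding related ones that look natural. In sequencing DNA repair fragments, for example, amplification can yield shortened copies, probably through internal priming, and their ends are mistaken for cuts made by the cell.

The corresponding step here is denaturation, during which membrane helices can associate irreversibly. The monomer would read low, and a new upper band could be reported as evidence of glycosylation. Water-injected oocytes would not expose the error, since they contain no transporter to aggregate.

Direct SDS extraction with heating, even to 65°C, can shift most of a multipass protein into a distinct aggregate some 25% above the monomer. Because even glycosylated monomer can migrate below its calculated mass, she may see a strong artifact slightly above 65 kDa and a weaker genuine band beneath. Whether this transporter does so needs testing. She should extract membranes overnight at 4°C in 1% dodecyl maltoside, denature overnight at room temperature, and compare the preparations on one gel. Only afterwards should she digest the mild extract with PNGase F, including a mock digestion.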